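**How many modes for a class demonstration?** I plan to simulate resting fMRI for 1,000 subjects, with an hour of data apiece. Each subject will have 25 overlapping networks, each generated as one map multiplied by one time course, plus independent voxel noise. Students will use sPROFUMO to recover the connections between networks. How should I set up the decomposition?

**Best answer:** People usually fret about scan length, but an hour is generous.

Choosing a component count does impose a structure, and if that structure is too simple, the estimated relationships absorb the leftovers. In large cohorts of real brains, about 25 modes give denser and far less consistent connectivity than 100–150, provided the extra modes survive fitting. The likely reason is that broad networks contain parts with different timing, which produce false edges when lumped together.

This requires more distinct signals than modes. Your generator gives each network exactly one time course, so there are no hidden parts for extra modes to recover. Fit 25, pair the recovered maps with the generating maps, and have the students compare the estimated partial correlations with the true ones.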